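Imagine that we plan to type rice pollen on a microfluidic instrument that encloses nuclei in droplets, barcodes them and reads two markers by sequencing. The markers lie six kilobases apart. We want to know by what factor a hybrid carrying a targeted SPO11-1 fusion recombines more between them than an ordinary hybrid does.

Six kilobases is so short that true recombinants will be rare, and even occasional miscalls will matter. In digital PCR of rice pollen, false recombinants can equal real ones over short intervals, shrinking an apparent increase. Laboratories get differing results, and our instrument is different too, so we must measure our own error rate.

Start with blended pollen from the two parents, in which every recombinant call is false. Process it beside both hybrids in each run. Then take the recombinant frequencies and report (fusion hybrid − blend)/(ordinary hybrid − blend).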